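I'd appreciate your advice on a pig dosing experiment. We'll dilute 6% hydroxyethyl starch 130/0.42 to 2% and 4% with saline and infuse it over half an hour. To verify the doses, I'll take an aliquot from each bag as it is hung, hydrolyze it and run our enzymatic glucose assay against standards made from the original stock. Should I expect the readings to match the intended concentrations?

Enzymatic measurement against stock standards has one relevant weakness: it misses substituted glucose, so starch that is more substituted than the stock reads low. That is the likely reason why plasma from infused pigs can give lower values than a total-glucose assay, even as infusion ends.

Your aliquots come from the bags, however, and saline leaves substitution unchanged. Expect 2% and 4% within normal assay error. Dilute into the working range, hydrolyze aliquots and standards together, subtract a saline blank, and use your enzymatic assay as planned.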